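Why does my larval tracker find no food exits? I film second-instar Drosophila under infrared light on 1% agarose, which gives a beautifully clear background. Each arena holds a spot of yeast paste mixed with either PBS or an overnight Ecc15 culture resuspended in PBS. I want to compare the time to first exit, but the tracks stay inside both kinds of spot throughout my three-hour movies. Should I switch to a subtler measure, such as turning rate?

**Best answer:** Tracks like these reflect the surface under the food as well as the food itself. Larvae quickly abandon Ecc15-laced yeast on nutrient agar, yet stay in it on agarose. Overnight bacteria are in stationary phase and apparently need fresh nutrients to make the repellent cue, and yeast paste alone is not enough. A new tracking measure cannot recover a response to a cue that was never made.

Change the arena first:

1. Pour LB agar, and adjust your lighting for it.
2. Stir 100 µL of Ecc15 at OD600 200 into 0.5 g of baker's yeast.
3. Let a 100 µL spot sit on the LB for 30 minutes at room temperature.
4. Add at least 40 rinsed larvae and film in darkness for 2.5 hours or more.

Film the same mixture on agarose alongside it. On LB, expect exits within minutes and most larvae gone by the end. They should remain in clean yeast, heat-killed Ecc15 and density-matched harmless E. coli on LB. The cue is unidentified, so the metabolic explanation is still an inference.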